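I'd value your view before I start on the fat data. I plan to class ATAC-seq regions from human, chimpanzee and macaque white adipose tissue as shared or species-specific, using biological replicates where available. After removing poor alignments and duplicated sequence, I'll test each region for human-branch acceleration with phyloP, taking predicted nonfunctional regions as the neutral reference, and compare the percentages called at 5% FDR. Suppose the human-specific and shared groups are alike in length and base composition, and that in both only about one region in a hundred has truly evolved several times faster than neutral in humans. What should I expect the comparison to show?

The main constraint is how little change the human branch contains. At roughly 0.6% divergence, a 500 bp region carries about three neutral substitutions, while one evolving three to five times faster carries about nine to fifteen. With only 1% of regions accelerated, passing 5% FDR would take roughly eleven or twelve. You would therefore catch a minority of threefold accelerations and most fivefold ones, with less power in shorter regions. Since your groups are alike in length and composition, that loss should affect both similarly.

The choice of test could also change which borderline regions are called, as could the neutral reference. To manufacture an enrichment, though, it would have to treat the groups differently, and your assumptions give little reason for that. Stronger constraint in shared regions could alter their background call rate slightly, but few neutral regions will reach so stringent a threshold anyway. Use the same test and reference for both, ideally with one pooled FDR correction so that they face the same cut-off.

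You should expect similarly small percentages in both groups, probably a few tenths of a percent and at most around 1%, with no convincing enrichment among human-specific regions. If the regions are short or the acceleration modest, both could be near zero. The 5% FDR applies to the calls you make, so it does not imply that 5% of regions will be called. Report the counts and an interval for the difference, and describe the hits as detectably accelerated, since acceleration alone does not establish positive selection.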